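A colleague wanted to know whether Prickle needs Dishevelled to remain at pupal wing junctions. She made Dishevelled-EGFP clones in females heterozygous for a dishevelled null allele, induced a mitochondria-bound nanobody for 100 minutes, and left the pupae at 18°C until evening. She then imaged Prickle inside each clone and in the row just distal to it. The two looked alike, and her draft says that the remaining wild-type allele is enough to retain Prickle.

The images cannot yet support that sentence. Trapping tagged Dishevelled can dislodge Prickle despite a wild-type allele, and two of her choices would conceal this.

The first is the delay. Prickle can regain membranes in about an hour, so she should fix wings straight from the shock and hourly thereafter, judging polarity apart from membrane signal.

The second is the comparison row, which lies on the side where release spreads. She should sample cytoplasm with one circle size, excluding membranes, through consecutive proximal and distal cells. After averaging within wings, she can use the flat end of the profile as her reference.

She also needs a Dishevelled stain to see whether the untagged protein stayed put, together with uninduced, heat-only and nanobody-only wings. Agreement with null clones would settle nothing, since they largely keep Prickle junctional.

Little is known about how dosage changes this effect, so any rescue claim should compare zero, one and two endogenous copies. If release appears, she should confirm it by cleavage and check that total Prickle, E-cadherin and cytoskeleton are preserved.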